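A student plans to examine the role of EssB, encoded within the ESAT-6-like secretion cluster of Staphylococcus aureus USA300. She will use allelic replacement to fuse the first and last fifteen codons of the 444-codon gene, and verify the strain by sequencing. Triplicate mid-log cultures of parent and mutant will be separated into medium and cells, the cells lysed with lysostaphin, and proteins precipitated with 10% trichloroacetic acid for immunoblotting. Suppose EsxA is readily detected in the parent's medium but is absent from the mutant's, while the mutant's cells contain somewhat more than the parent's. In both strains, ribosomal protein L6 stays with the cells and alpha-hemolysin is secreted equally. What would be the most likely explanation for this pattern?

EsxA could disappear from the medium because the mutant no longer makes it, because it is degraded, or because it is not exported. The mutant's cells contain somewhat more EsxA than the parent's, so the protein is still made and is stable enough to accumulate. Loss from the medium together with retention in the cells points to blocked export. The increase need not match the missing amount, since retained protein can be turned over.

The markers narrow this further. L6 stays with the cells in both strains, so the EsxA in the parent's medium is not explained by lysis or carried-over cells. Alpha-hemolysin, which leaves by the Sec pathway, is secreted equally. The mutant therefore has no general secretion defect, and protein was recovered comparably from both media. Normal alpha-hemolysin also argues against an accidental mutation in a major regulator such as agr.

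Because essB lies within a cluster, it is reasonable to ask whether the deletion has silenced downstream secretion genes such as essC. That would generally require disrupted transcription or translation across the region. Here, fusing the first and last fifteen codons preserves the reading frame, introduces no premature stop or resistance cassette, and retains the end of the gene, where a neighbour's ribosome-binding site could lie. With the construct verified by sequencing, a polar effect is unlikely. Restoring secretion with essB on a plasmid would be the routine confirmation.

The most likely explanation is that EssB is required for export of EsxA through the ESAT-6-like (type VII) secretion system, probably as a component of the membrane machinery. Without it, EsxA is still synthesised but remains in the cell.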